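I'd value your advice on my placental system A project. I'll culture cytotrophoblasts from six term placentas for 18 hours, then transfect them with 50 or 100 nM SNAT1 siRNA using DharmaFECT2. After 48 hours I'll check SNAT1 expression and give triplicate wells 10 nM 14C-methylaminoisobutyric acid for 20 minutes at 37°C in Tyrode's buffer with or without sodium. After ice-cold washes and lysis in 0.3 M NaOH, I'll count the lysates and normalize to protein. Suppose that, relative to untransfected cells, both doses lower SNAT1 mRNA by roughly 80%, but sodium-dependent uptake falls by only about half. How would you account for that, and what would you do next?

If this experiment misled you despite convincing qPCR and a clean sodium-free blank, the step to revisit would be transfection. Untransfected cells cannot separate SNAT1 silencing from the effects of delivery, and both doses share the reagent. To explain your result, though, delivery would have to halve transport per milligram of protein two days later. Normalization largely handles cell loss, and injury severe enough to run down the sodium gradient would probably show in morphology or protein yield. The lack of further inhibition at 100 nM also argues against toxicity from the siRNA load. A small contribution is possible, but it is unlikely to account for half the uptake.

I would also check the tracer arithmetic. At a typical carbon-14 specific activity, 10 nM supplies only roughly 1,200 dpm per mL, so lysates might contain just tens of dpm. That would make the estimate imprecise rather than create a consistent partial inhibition, but confirm the concentration and that your counts comfortably clear background.

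The gap between mRNA and uptake is itself expected. MeAIB reports system A as a whole, and these cells also express SNAT2, with SNAT4 probably contributing little at term. If SNAT1 carried about 60% of uptake and its activity fell by 80%, you would lose about half. Existing SNAT1 protein may also outlast its message, in which case its true share would be larger. The matching doses suggest that silencing has plateaued.

My reading is that SNAT1 is a major contributor, carrying roughly half or more of system A activity, with SNAT2 and residual SNAT1 supplying most of the rest. Next, use 50 nM, measure SNAT1 protein, preferably at the surface, and check SNAT2 and SNAT4 expression. Then silence SNAT2 alone and together with SNAT1, including non-targeting and reagent-only wells. I would expect the double knockdown to remove much of the remaining uptake.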